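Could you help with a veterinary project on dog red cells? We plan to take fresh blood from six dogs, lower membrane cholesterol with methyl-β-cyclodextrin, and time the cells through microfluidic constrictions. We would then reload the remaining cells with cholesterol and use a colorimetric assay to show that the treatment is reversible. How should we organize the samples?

Reversal is usually certified by a cholesterol assay, but that can pass cells that still deform poorly. In human red cells, reloading can restore the full amount without restoring cholesterol-enriched rim domains or filterability, so send your reloaded dog cells through the constrictions too.

Measure content and transit time in four portions per dog: untreated, depleted, reloaded, and given a cyclodextrin–cholesterol mixture that preserves content. If that last portion runs slowly, troubleshoot reagents and handling. Otherwise, call the treatment reversed when both measurements match untreated values, and report replacement without mechanical recovery if only cholesterol does.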